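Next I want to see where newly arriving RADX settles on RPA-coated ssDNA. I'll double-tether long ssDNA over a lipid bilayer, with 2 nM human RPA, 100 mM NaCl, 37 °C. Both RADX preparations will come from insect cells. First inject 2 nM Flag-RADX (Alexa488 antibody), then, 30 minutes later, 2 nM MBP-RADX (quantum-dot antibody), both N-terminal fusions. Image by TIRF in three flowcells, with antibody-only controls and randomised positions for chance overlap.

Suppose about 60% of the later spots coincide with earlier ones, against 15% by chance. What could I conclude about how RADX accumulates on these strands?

An early RADX molecule meets a strand covered with exchanging RPA, gains a foothold, and has 30 minutes to settle. A later molecule can then bind anywhere along that strand, yet ends up at an occupied position four times as often as chance predicts.

Its bulky MBP tag could alter affinity or oligomerisation. However, the two fusions need not behave identically for this comparison to work. To create the overlap, MBP would have to direct the protein specifically to Flag-RADX sites. MBP is monomeric and has no expected affinity for Flag, so steric weakening of association is more plausible than fourfold enrichment.

The newcomer might instead be attracted by the DNA at those positions, either a persistent favourable site or a stretch compacted during the wait. Compaction alone would require roughly 60% of the available DNA to lie within 15% of the visible length, which is demanding with both ends tethered. Free RPA should also keep refilling gaps. Both effects could contribute, and TIRF cannot resolve direct protein contact.

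The supported conclusion is that RADX accumulates nonrandomly, with new protein preferentially joining existing RADX sites to build clusters. Self-association is the likeliest explanation. Establishing direct RADX–RADX recruitment would take a further test, such as loss of overlap with an oligomerisation-defective variant that still binds ssDNA.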